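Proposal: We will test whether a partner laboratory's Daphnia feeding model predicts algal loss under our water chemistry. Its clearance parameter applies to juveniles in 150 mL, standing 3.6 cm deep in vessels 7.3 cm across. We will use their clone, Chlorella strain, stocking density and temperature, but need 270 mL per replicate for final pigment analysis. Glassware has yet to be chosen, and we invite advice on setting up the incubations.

Review: The project borrows a behavioural rate and applies it at a new scale. Models tend to treat such rates as properties of the organism, yet the dimensions of a chamber can influence how its inhabitants divide their time between activity and rest. Any mismatch then gets attributed to the factor under study.

The partner's water has a depth-to-diameter ratio of about 0.5. Pouring 270 mL into their vessels would raise that to nearly 0.9, where Daphnia swim more slowly and clear less, probably because they meet less food. Spreading it out to preserve their depth would lower the ratio and would generally raise clearance. Your water chemistry could thus appear either harmful or beneficial, depending on the glassware.

The proposal should state that vessel shape affects grazing directly, and specify the partner's ratio. With r = 0.5, D = (4V/(πr))^(1/3) gives an internal diameter of 8.8 cm and a water depth of 4.4 cm. Keeping the ratio is a reasoned choice that has not been directly validated, so budget for a preliminary run of both sizes in the partner's medium. Use six grazed vessels and six grazer-free controls per size, with the same intermittent mixing. If clearance differs, refit the parameter in your own vessels before changing the water.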